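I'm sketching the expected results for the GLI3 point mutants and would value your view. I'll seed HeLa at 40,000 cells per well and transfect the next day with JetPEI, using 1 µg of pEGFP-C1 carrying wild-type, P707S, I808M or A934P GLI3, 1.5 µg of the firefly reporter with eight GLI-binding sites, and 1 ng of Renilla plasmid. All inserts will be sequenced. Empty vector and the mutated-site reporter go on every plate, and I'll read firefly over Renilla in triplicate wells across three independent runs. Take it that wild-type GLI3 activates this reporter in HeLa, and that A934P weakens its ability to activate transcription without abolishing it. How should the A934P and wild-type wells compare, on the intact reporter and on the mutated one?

The thing I notice is that Renilla corrects for transfection efficiency but doesn't tell you how much GLI3 protein each construct makes. Could that upset the comparison? These plasmids share a backbone and promoter, differ at one codon and go in at the same dose, and random delivery differences should largely wash out with normalization and three runs. To hide its defect, A934P would have to accumulate well above wild type, and I see no reason for that. A proline substitution would, if anything, destabilize the protein and widen the gap, so the expected order stands.

On the intact reporter, then, I'd draw wild type highest, A934P lower, and empty vector lowest. How far down A934P sits depends on how severe the defect is, so I wouldn't put a number on it.

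On the mutated reporter, neither protein has functional sites to bind, so their difference in activation has nothing to act on. Both should sit together at about the empty-vector level for that reporter.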